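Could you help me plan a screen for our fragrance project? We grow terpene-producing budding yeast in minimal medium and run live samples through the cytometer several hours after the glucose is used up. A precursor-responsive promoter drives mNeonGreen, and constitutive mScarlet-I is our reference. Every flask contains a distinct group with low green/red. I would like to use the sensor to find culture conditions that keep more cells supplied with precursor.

Rebuild the sensor before screening. When glucose runs out, a subset of cells can become very acidic, which dims mNeonGreen but largely spares mScarlet-I, however alike their listed pKa values look. Your low group may have plenty of precursor.

Drive mScarlet-I from the responsive promoter and verify it with a known stimulus. Score single, unbudded cells as red height divided by forward-scatter height. Avoid a green denominator, which would inflate the acidic cells' scores. Also run constitutive mNeonGreen through glucose exhaustion. If it splits too, your original peaks cannot establish a precursor difference.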